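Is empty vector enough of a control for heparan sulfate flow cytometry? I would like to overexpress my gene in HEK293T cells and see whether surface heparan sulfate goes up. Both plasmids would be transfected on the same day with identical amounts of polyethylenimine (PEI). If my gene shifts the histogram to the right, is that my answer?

No. PEI itself pushes heparan sulfate staining down in these cells, so your vector histogram starts too far left. A protein that just resists that drop would shift it right without exceeding normal, however carefully you match doses.

Switch to Lipofectamine, which by bench observation leaves staining at the untreated level. Stain gene, vector and untreated cells with 10E4, and check expression in spare wells. At comparable expression, a shift found only with PEI is reagent-dependent. Claim the increase only if your gene still beats vector with Lipofectamine.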